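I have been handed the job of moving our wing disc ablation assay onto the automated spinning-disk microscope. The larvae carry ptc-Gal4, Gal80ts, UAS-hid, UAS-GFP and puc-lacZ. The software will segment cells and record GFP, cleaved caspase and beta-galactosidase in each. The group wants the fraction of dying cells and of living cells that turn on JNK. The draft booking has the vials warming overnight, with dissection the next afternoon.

The incubator schedule will affect these fractions before any threshold I choose. Overnight hid leaves many cells far into apoptosis, where the reporter is depleted, and the software would count them as nonresponders. Fixing straight after a brief pulse would also mislead me, since caspase comes on hours before lacZ appears.

I will therefore rear at 18 °C, give 6 h at 30 °C, and dissect after another 6 h at 18 °C. Having fewer dying cells is acceptable if I can read their reporter. I also need discs fixed as the pulse ends, and hid-free discs taken through both shifts to set the baseline.

I will inspect a pilot by eye, since these times rest on qualitative imaging of only a few schedules. Caspase with baseline lacZ means I lengthen recovery. Widespread death with lacZ confined to survivors means I cut the pulse.

Finally, GFP and caspase get separate columns. A living cell inside the GFP stripe could be reacting to its own Hid, so I cannot credit its signal to dying neighbors.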